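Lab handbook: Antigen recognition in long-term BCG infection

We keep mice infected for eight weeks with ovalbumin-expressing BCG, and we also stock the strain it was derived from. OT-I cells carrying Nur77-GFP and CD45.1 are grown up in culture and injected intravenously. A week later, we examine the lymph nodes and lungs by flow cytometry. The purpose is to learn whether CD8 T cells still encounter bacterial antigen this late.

GFP is made after TCR signalling and then decays, so its level after a week may reflect culture, inflammation or a fading response. It can look identical with and without antigen. That failure is known from one parasite model, so check for it in BCG while letting division decide the result.

1. Infect a parallel group with parental BCG, because uninfected mice cannot reveal bystander division.
2. Apply CellTrace Violet just before injection, so that dye loss reflects division in the recipient.
3. On day seven, process lungs, draining nodes and distant nodes separately. Distant nodes can be equally positive, so they are test samples too.
4. Identify donors by CD45.1, since heavily divided cells become as dim as the host CD8 cells that define your fully diluted gate.
5. Calculate F = 100 × fully diluted donors / all donors. For each node type, subtract the parental mean from the ovalbumin mean to remove background.
6. Repeat, treating experiment as a block to allow for batch variation. A reproducibly positive difference shows antigen-dependent stimulation, even with flat GFP.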